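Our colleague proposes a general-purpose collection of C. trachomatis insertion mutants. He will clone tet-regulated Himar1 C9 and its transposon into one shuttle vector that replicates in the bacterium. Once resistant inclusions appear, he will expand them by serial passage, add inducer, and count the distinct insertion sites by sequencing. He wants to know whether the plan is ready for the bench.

The transposase needs changing first. Resistant inclusions would show that transformation worked, but would not show that the culture can last. There is a C. trachomatis strain in which this C9 arrangement dies out within some four to six passages under selection, before anyone induces it. Adding a riboswitch is insufficient: C9 reportedly yields no transformants without one, and those obtained with one still disappear.

He should restore glutamine at position 131, leaving only E137K. That enzyme survives passage and generates insertions in both biovars. A working design combines the tet promoter with riboswitch A, induced 24 hours after infection using 10 ng/ml anhydrotetracycline and 2 mM theophylline.

Before committing many flasks, he should grow a few separate transformants without inducer for the entire production period, using the backbone's antibiotic. Their inclusion counts should track a healthy empty-vector culture at every passage. He should then verify that induction raises the number of different chromosomal insertions.

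I recommend approving the plan with E137K and combined control in place of the present cassette.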